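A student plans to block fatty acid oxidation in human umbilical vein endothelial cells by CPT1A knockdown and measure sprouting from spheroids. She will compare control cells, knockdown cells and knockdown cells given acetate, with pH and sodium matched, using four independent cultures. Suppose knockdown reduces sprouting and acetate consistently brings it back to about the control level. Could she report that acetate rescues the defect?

Most people would compare the knockdown with and without acetate and call the recovery a rescue. Following how the measurements arise shows that this is right.

Let C be sprouting in control cells and D the loss caused by knockdown. Unsupplemented knockdown cells then give K = C − D. If acetate brings a benefit G and does some harm H, a simple additive description of the supplemented cells is A = C − D + G − H. Subtracting gives A − K = G − H.

Trouble arises when this difference is near zero and someone concludes that there was no benefit. Harm can be real: 5 mM acetate by itself suppresses differentiation transcripts in mouse airway cultures. Experience differs across labs and cell types, so anyone interpreting a failed rescue should check the supplement alone in their own cells.

Here, however, sprouting returns, so A − K is about equal to D. It follows that G is about D + H. Any harm from acetate would mean that the underlying benefit was even larger than it looks. The benefit has plainly not been hidden, and it agrees with acetate's established ability to counter the loss of fat oxidation in endothelium.

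The ordinary analysis therefore applies:

1. Average the spheroids within each condition and culture, treating the four cultures as the replicates.
2. Calculate C − K for each culture to establish the defect.
3. Calculate A − K for each culture, and report the mean paired difference with its confidence interval.
4. Express the fraction recovered as (A − K)/(C − K), where one means complete recovery.

Her claim concerns the return of sprouting, which these three groups measure directly. She has no need to search for a lower dose before making it. If the recovery is as supposed, she should report that acetate rescues the sprouting defect.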